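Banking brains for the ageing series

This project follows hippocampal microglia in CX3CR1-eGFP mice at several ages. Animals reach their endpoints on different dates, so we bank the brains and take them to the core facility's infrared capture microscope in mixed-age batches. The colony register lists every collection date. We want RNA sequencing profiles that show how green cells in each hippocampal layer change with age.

1. Perfuse 20 ml each of phosphate-buffered saline (PBS) and then 20% sucrose in PBS. Leave out fixative, because it harms RNA recovery and bright eGFP stays visible without it.
2. Soak overnight in cold 30% sucrose in PBS. These first two steps matter most, since directly frozen brains usually fluoresce poorly. The wait still permits an RNA integrity number (RIN) above 8.
3. Freeze in −40 °C isopentane and bank at −80 °C. Book batches early, because the storage window is one day to six months.
4. Cut 8-µm sections at −25 °C shortly before your booking, as slides may spend only two days at −80 °C.
5. Transfer frozen slides through 70%, 95%, 100% and 100% ethanol (one minute each), xylene (twice, five minutes each) and vacuum (at least one hour), because capture requires dry tissue. Collect within three hours under controlled humidity.
6. Verify dry-slide visibility and leftover-tissue RIN on the first brain before banking others, because support for this procedure comes from a single laboratory.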